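Dear student,

A trace of thimerosal, a vaccine preservative, stays in the liquid when a sample is spun and so reaches the plate in a competitive antibody assay. There it lowers the signal, possibly by damaging the assay's proteins. Since less signal means more antigen in that format, a preservative-free standard can flatter the vaccine.

DNA extracted from cat faeces also brings unwanted company. Substances that survive purification hold back PCR, so an infected animal can test negative while control DNA in water amplifies well. In both cases, the sample carries a handicap that the reference escapes. Now consider your project.

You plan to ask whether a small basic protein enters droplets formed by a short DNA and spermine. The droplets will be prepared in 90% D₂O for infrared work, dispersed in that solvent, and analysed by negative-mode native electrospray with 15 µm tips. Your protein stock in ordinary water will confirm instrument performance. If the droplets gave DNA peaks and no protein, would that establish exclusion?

Your reference and sample also arrive in different liquids, so success with one cannot show that detection works in the other. Heavy water corresponds to the preservative or faecal residue, and your stock to the clean control. The error would run as in PCR, towards a false negative.

So I would not claim exclusion. In peptide/RNA mixtures, D₂O can wipe out the peptide's negative ions and leave the RNA's, probably through sodium adduction, and basic proteins suffer too. For your DNA droplets this remains a suspicion. Faeces can be washed, but your suspect is the solvent itself, and desalting is no cure.

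Prepare a known protein/DNA/spermine mixture in each solvent, with equal concentrations and tip sizes, and record both polarities. If the protein fades chiefly in negative mode and gains adducts, repeat the droplet experiment in H₂O. Where D₂O must stay, try 1 µm tips or ammonium acetate for a partial rescue.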